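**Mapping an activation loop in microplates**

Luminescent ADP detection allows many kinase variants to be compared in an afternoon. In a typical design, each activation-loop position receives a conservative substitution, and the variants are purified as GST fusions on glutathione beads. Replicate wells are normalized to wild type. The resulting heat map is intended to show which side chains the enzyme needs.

Normalization assumes that the tag affects variant and wild type equally. However, a variant may be nearly inactive with GST and active with MBP while wild type performs well with both. Replicate wells simply reproduce the construct's behaviour.

Plate space is therefore better spent on a second tag than on more substitutions. Variants, wild type and a kinase-dead control are prepared in parallel with each tag, and portions are cleaved and repurified. Rates are measured at equal molarity within the linear range. Because ADP does not identify the phosphate acceptor, autophosphorylation and substrate phosphorylation are also measured directly. Each format is scored separately:

Relative activity = (variant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate)

A position is marked required in vitro when every format scores near zero, and a substitution tolerated when all retain activity. Disagreement beyond preparation-to-preparation variation is marked construct-dependent and prompts tests of aggregation, stability and loop phosphorylation. Evidence for tag-dependent verdicts is limited, so their frequency in any panel must be found by this comparison.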